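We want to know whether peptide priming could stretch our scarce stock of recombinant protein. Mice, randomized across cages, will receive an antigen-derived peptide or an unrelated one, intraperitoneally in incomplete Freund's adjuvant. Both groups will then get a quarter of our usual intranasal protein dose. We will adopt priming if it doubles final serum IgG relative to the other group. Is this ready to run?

Cage effects would be the usual objection, but randomizing across cages takes care of that.

What bothers me is that we intend to measure a gain from a reference that has had a treatment of its own. A ratio grows just as readily when its denominator shrinks as when its numerator rises, and nothing in the ratio tells me which happened.

Our denominator is the unrelated-peptide group. Such a peptide can cut the antibody response to a later protein about threefold, even when it lacks homology and raises nothing detectable after priming alone. Perhaps it diverts immune resources, though that is unproven, and I don't know how often the drop occurs. Still, it would more than satisfy our twofold rule. We could adopt a useless priming step and underdose every later cohort on the strength of it.

So the plan needs an adjuvant-only group, run concurrently and given the same quarter dose of protein. That will show whether the test peptide lifts the response or the control lowers it. I'll add a buffer group too, to learn what the adjuvant contributes. A doubling is 0.3 on the log10 scale, so for 80% power I need roughly 16s²/0.3² mice per group, where s is the standard deviation of log titers, plus extra for multiple comparisons. I'll estimate the contrasts by ANOVA with Tukey intervals, and rewrite the rule so that we adopt priming only if the test group beats adjuvant alone as well as the unrelated peptide.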